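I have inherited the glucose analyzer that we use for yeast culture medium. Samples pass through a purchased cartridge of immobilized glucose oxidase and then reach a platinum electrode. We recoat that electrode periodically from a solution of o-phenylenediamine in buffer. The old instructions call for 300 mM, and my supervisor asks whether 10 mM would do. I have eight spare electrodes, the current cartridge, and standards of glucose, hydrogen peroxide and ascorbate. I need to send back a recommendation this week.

My first question is what this coating has to do. If it had to trap the oxidase while it grew, I would be wary of dilution. A thin monomer solution can leave very little active enzyme in a film that still seals well, and adding more enzyme is no assured remedy. Findings on this differ between laboratories and measurement formats, so in that case I would test the glucose response at each dilution.

But our oxidase sits upstream in the cartridge and never meets the coating bath. Changing the monomer cannot alter how much of it we have. I can treat this as a simple choice between two barriers.

I will start by measuring each clean electrode's response to peroxide and to 1 mM ascorbate, with the cartridge bypassed. I will add two lower ascorbate levels, because that response need not be proportional to concentration.

Next I will coat four electrodes at each monomer concentration, holding +0.7 V versus saturated calomel for 15 minutes. After rinsing them and waiting for a steady baseline, I will run the same standards at the same flow rate.

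For every electrode, coated ascorbate current divided by bare ascorbate current gives the permeability. I am hoping for a few parts per thousand at 1 mM, which dilute monomer should manage because the film stops growing once it has insulated the surface. I will also compare peroxide slopes, since peroxide is what the cartridge sends to the detector. The deposition traces can go in the file, but their decay rates will not help me rank the coatings.

Finally, I will reconnect the cartridge and run our normal glucose standards. If the weaker bath gives similar blocking and similar peroxide sensitivity, I will recommend 10 mM. There is no reason here to investigate enzyme loading.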